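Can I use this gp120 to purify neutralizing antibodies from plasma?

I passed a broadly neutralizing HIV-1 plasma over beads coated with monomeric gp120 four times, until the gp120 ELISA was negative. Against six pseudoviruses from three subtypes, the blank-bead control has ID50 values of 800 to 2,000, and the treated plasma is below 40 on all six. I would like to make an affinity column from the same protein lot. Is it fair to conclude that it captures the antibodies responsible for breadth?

Best answer: Yes, go ahead and make the column.

Adsorption becomes misleading when the ELISA turns negative but neutralization survives. People then tend to rule out the N332 glycan supersite, although antibodies that depend on it can be left behind by monomeric gp120. That may affect up to about half of N332-dependent broad plasmas. Experience differs between laboratories, so anyone mapping a site should check adsorption against single and double glycan knockouts in several strains.

Your treated plasma, however, is below 40 on every virus. Dividing control ID50 by treated ID50 gives more than 20 throughout, far above the usual threshold of two. The activity left with the gp120 beads and survived the blank ones, so there is no resistant activity to explain. You are asking about capture, and you have measured it directly.

Couple the same lot, load the plasma, wash and elute, returning the eluate promptly to neutral pH if you use acid. Then run the eluate and flow-through against your six viruses to measure recovery.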